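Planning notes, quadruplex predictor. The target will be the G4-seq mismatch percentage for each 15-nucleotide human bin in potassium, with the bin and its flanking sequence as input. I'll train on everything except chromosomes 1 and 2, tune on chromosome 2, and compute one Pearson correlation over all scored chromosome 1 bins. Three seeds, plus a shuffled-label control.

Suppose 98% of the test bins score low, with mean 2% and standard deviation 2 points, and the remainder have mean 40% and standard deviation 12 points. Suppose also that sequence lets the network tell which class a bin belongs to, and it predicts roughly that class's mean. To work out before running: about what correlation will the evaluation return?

The correlation follows from splitting the score variance into between-class and within-class parts. A predictor that returns each class's mean captures the first part and none of the second, so its correlation is the square root of the between-class share.

The class means differ by 38 points, giving a between-class variance of 0.98 × 0.02 × 38², or about 28.3. The within-class variance is 0.98 × 2² plus 0.02 × 12², which is 3.92 + 2.88 = 6.8. The total is 35.1, of which the predictor explains about 81%.

One possible concern is that unpredicted scatter in the very numerous low bins could swamp the rare high ones. Here it supplies only about 11% of the variance. The low-class standard deviation would have to exceed about 5 points to pull the correlation down to 0.7, so the imbalance does little harm with these numbers.

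A separate risk lies in reading the result as evidence that the network predicts quadruplex strength. This predictor cannot distinguish a bin scoring 25% from one scoring 55%, yet predicting every high bin exactly would raise the correlation only to about 0.94. The shuffled-label control should give approximately zero and will not reveal this distinction.

The evaluation should return √(28.3/35.1), or about 0.90, entirely from separating the two classes. If graded strength matters, the correlation should also be reported within the high class, where this predictor would score near zero, or be undefined if its output were exactly constant.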